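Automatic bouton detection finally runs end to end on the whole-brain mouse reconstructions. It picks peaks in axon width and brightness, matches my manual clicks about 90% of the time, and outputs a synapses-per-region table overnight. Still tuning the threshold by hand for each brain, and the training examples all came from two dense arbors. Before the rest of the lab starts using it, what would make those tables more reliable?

The biggest gain will come from replacing the hand tuning with a fixed rule, because a threshold chosen per brain can create or erase group differences. Express each peak's brightness and width relative to the neighbouring axon shaft, choose one threshold on annotated data, and freeze it. If brains still differ too much, calibrate each automatically against a small, standard set of segments annotated blind to group.

Next, test beyond those two dense arbors. Sparse collaterals, dim distal branches and fibres of passage look different, and a few false positives per millimetre can dominate a weakly innervated region. I would annotate randomly chosen segments from at least three brains, aiming for a few hundred boutons in each kind of territory. Retrain on some, and keep whole brains aside for testing. Myelinated stretches in white matter make a handy negative control, since they should yield almost nothing.

Split that 90% into precision and recall for each region, as misses and false detections can cancel in the totals. Have a colleague click the same segments too, since agreement between people tells you when further tuning is pointless.

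Label the output as putative boutons. Some swellings make no synapse and others make several, so synapse numbers need calibration, ideally by serial EM in both dense and sparse regions. Staining for presynaptic and postsynaptic markers is a cheaper partial check. Report axon length and boutons per millimetre alongside each count, and flag regions where many boutons lie within registration error of a boundary.

Before releasing it, have every run save its code version, settings and a gallery of random detections for the user to inspect, and keep one annotated dataset to rerun after any change. As a first step tonight, rerun a brain with the threshold 10% and 20% either side of your choice. The regions whose counts swing most are the ones to annotate first.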